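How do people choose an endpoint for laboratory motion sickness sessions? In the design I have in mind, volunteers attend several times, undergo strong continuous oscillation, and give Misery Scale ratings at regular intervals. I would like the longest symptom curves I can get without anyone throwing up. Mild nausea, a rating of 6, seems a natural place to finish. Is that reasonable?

These curves come from people labelling a sickness that can creep upward, stall, and then surge. The whole passage from mild nausea to vomiting can fit between two prompts. With repeated exposures ending at 6, something like one volunteer in four may retch or vomit within half a minute.

Given your aim, finish once anyone reports 5 or above, or 4 if avoidance outweighs data. Ask for changes as they happen, and never continue because a curve looks flat. That fraction is uncertain and the earlier endpoints are untested, so try yours out while recording through recovery.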